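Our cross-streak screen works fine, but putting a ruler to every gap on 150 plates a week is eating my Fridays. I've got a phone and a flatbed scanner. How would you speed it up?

I'd scan the plates in batches and measure only the hits in Fiji, which is free. The scanner gives you a fixed scale without the phone's perspective problems, and an A4 bed takes four to six 90 mm plates.

Cut a card template to hold them in fixed positions and scan agar side down at 300 dpi, with black card or a dark box over them. Keep the lids on if the image is clear enough, label near the rim, and disinfect the glass afterwards.

Set the scale globally to 11.81 pixels per mm and check it once against a scanned ruler. Draw a line across each gap and press M, then export the results as a CSV. Turn on "Display label" in Set Measurements so each row carries its filename, and keep the strains in the same order. Compare ten plates with your ruler readings before switching.

The biggest saving may be measuring less. If you only need to choose isolates for follow-up, hold each plate over a card marked at 2, 5 and 10 mm, score it by category, and take a phone photo from a fixed stand as the record. Before scoring a zero, check that the whole streak matches a producer-free control, since inhibition occasionally appears only farther out.

A fully automatic macro is only worthwhile once your layout is very consistent, so start streaking over a printed guide now.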